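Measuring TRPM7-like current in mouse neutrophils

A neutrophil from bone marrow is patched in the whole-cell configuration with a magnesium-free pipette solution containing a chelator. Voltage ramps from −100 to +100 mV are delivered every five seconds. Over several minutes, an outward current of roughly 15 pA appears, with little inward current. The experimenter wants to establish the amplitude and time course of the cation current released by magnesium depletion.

Most people would replace chloride, make the bath slightly hypertonic and omit anion channel blockers for fear of side effects. These precautions fall short. Dialysis itself opens LRRC8A-dependent anion channels, even in shrinking neutrophils, and gluconate passes through them with about 0.16 times the permeability of chloride. The result is a slowly growing outward current that resembles the one being sought.

The essential addition is a blocker, such as 100 µM NPPB, present from before break-in. Establish that it spares the cation current before adopting it. Perforated patch keeps the anion current essentially absent, but cannot deliver the chelator needed here.

Use gluconate on both sides and hold pipette ionic strength near 150 mM, since lowering it enlarges the contaminant. If proton current interferes, use 100 µM free Zn²⁺, allowing for binding by gluconate and checking its effect on the target channel.

Evidence for needing NPPB in gluconate is qualitative, so test the finished recipe. Late in a recording, restore bath chloride with free divalents unchanged and junction potentials corrected. A rise in outward current reveals unblocked anion channels.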